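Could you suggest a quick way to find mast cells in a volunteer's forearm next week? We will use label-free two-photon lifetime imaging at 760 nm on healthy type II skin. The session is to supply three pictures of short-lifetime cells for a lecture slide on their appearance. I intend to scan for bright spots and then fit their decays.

Go straight for the bright spots near capillary loops, about 80–120 µm deep. Choose granular cells around 10 µm across, fit two exponentials, and keep those with an amplitude-weighted mean lifetime under 800 ps.

Searching by brightness can be a concern when you report counts or proportions, because long-lifetime cells are the dimmer group in living dermis and may be overlooked. Your slide needs only short-lifetime examples, which are the bright ones, so overlooked cells cost you nothing. Use your planned search and caption the pictures as presumed mast cells.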